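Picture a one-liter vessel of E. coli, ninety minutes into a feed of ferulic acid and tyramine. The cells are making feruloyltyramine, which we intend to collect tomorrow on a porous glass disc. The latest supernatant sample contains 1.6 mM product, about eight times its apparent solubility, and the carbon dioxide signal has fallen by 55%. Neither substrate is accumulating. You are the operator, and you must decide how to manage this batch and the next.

You keep feeding, and you let the product nucleate on its own. Dissolved product should fall to about 0.2 mM, and respiration should return within half an hour to five hours. Only a persistent slump with rising substrate signals failing metabolism. Early on, that calls for a slower feed, and late on, for harvest.

Those of you who have studied crystallization will want to seed the next batch. Ask what that buys you. The concentration curve becomes flatter and respiration may recover more easily, but the initial drop still comes and the final titer stays the same. Meanwhile, the broth becomes liable to plug your disc, whether the seed was pure or crude. Many small particles could explain this, but their size has not been established, and the evidence overall is slim. Should unseeded batches ever fail, test sieved or later seeds against an unseeded control, judging by filtration time and recovery.

Tomorrow, draw the fresh broth through a 16–40 µm disc, rinse with 2% HCl and dry the solid. Do not leave it refrigerated over a long weekend first.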